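To measure how much of the enzyme PTEN is oxidized, biochemists separate its forms on a gel and compare antibody-stained bands. One oxidant, however, creates a form that a common antibody barely sees, probably because its binding site is masked. Oxidation is underestimated. In general, a detector proven on one form promises nothing about another.

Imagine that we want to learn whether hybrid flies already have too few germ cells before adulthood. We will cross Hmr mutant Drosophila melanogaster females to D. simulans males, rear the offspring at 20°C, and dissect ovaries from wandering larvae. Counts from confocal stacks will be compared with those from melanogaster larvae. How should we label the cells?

Any marker protein here can come in two parental versions, and a version that escapes the label subtracts from the count. The standard germ cell marker, Vasa, takes PTEN's place, with the paternal protein as the potentially hidden form. Hybrids could seem depleted too early. PTEN's signal can be restored chemically, but an inherited difference calls for another antibody.

The familiar DSHB rat monoclonal anti-Vasa detects melanogaster Vasa and not simulans Vasa. In adult hybrids, only the simulans protein is detectable from the germarium, where egg development starts, through stage 3, so occupied germaria can look empty. Larvae need their own check. Choose an antibody that stains larval ovaries of both species, and co-stain some hybrids with the monoclonal to see whether it misses cells. Make the final counts with the antibody that recognizes both.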